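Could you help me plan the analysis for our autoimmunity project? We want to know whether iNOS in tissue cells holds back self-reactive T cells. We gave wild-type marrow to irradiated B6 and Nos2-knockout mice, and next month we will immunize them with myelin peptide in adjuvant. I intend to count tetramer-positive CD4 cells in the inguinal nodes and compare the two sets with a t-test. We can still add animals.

Spend the extra animals on unimmunized controls for each kind of chimera, and on unirradiated B6 and knockout mice with and without immunization.

Your t-test cannot separate cells that never arrived from cells that never divided. After irradiation, iNOS-deficient hosts may stop retaining passing lymphocytes in inflamed nodes, despite doing so normally when intact. You could end up calling a protective enzyme a driver of autoreactivity. Support for this is slim and comes from infection, so test it in your system.

1. Pilot a harvest day that precedes effector exit, and always take both inguinal nodes. Sample blood and spleen later.
2. Record total, bystander and tetramer-positive numbers.
3. Express swelling as each group's immunized geometric mean divided by its unimmunized one, separately for totals and bystanders.
4. Regress log counts on group, immunization and their interaction, and inspect the interaction's confidence intervals.

With similar swelling, higher specific counts in both chimeric and intact knockouts point to suppression by radioresistant cells. If knockout chimeras barely swell, neither counts nor percentages settle the matter. Consider deleting the gene conditionally in stroma, without irradiation.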